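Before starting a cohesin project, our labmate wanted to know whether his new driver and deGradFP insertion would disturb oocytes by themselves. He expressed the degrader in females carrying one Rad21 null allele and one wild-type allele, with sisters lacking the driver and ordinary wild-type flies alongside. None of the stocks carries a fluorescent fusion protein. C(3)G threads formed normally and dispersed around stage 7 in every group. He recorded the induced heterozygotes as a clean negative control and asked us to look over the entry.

His entry can stand. Induced heterozygotes deserve suspicion when one allele makes a product that the effector can attack. That product joins the assembled structure, and its sudden removal can cause about half the full defect despite the remaining normal protein. Animals of that kind count as a partial loss.

His females make only untagged Rad21, so deGradFP has no target in them. Their synaptonemal complexes depend entirely on cohesin that stays intact, just as in any null heterozygote. The ordinary reading therefore applies. Agreement between the induced females and their driverless sisters gives no sign of toxicity, and agreement between those sisters and wild type gives no sign of a dosage effect.

He can keep these slides as controls and carry on with the project, scoring the same endpoint of nucleoplasmic C(3)G with only dots left on chromatin. The concern about tagged heterozygotes has had mixed support across labs, and he can check it with and without the driver once he introduces Rad21-GFP. Nothing in the present experiment needs repeating.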